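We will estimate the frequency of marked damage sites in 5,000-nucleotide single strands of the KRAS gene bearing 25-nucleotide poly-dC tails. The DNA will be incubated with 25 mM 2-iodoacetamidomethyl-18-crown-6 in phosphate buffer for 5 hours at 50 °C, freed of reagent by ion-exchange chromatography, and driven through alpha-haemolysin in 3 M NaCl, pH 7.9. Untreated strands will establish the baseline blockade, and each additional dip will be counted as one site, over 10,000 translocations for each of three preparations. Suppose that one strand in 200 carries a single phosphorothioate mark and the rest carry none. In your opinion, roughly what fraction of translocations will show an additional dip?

If tagging were perfectly selective and every tag were detected, 0.5% of translocations would show a dip, or 50 in 10,000. Suppose instead that all three preparations agree on a much higher figure while the untreated baseline is clean. Untreated strands have never met the reagent, so they cannot reveal tags attached to ordinary DNA. Chromatography removes free reagent but leaves those covalent adducts in place.

Iodoacetamides strongly prefer phosphorothioate sulfur, but they also react slowly with bases, particularly guanine N7 and the adenine and cytosine ring nitrogens exposed in single strands. The question is whether that preference is sufficient. One mark per 200 strands of 5,000 nucleotides is one per million nucleotides. Side reaction at just one base in a million would therefore double the count.

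The exposure is 0.025 M for 18,000 seconds, or 450 M·s, so that doubling needs an average rate constant of only about 2 × 10⁻⁹ per molar per second. A rough, plausible range for base alkylation at 50 °C is 10⁻⁷ to 10⁻⁵, giving about 0.2 to 20 unwanted tags per strand. The estimate is uncertain, but even its low end is some forty times the true signal. Each adduct carries the same crown ether, so it is likely to slow the strand and be counted. Some tags will be missed or lost by depurination, but hardly enough to close that gap.

The likely result is therefore an additional dip in tens of percent of translocations, quite possibly most, with some showing several. The exact fraction requires measurement, but it would mainly report base alkylation, and the true 0.5% would be buried. The essential control is phosphorothioate-free DNA of the same sequence taken through the entire treatment. Reagent concentration, time and temperature should then be reduced until that background is well below 0.5%, with a known marked standard confirming recovery. If that cannot be achieved, marked strands need selective enrichment before counting.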